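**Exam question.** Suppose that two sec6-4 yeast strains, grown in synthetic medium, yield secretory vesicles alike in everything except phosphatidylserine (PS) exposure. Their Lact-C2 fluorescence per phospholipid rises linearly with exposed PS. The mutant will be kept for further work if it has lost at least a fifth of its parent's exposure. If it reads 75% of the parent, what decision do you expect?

**Model answer.** An overall signal is standing in for one lipid, and any unrelated contribution will exaggerate how much remains. That is likely here, since PS-free vesicles from synthetic medium may give some two-thirds of the parental fluorescence. Estimating the size of the loss would require subtracting a medium-matched cho1Δ control.

To change this decision, however, the background would have to make the loss look larger than it is. A shared background, b, does the opposite: the true fractional loss is 0.25/(1 − b), which cannot be below 0.25. The raw comparison already clears the required fifth, so keep the mutant without further correction.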